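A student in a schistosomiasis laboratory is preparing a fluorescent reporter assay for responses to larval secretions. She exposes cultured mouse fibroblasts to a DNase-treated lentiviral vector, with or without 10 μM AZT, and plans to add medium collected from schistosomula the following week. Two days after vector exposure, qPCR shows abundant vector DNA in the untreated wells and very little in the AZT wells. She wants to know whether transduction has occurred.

**Question 1. What is the usual test, and where does it fall short?**

The usual test is to block transduction with an antiretroviral and look for a fall in vector DNA. Its flaw is that it depends on the drug acting inside the recipient. In intact schistosomula, treated and untreated signals can be roughly equal even when sequencing supports integration. This also happens with nevirapine, which needs no metabolic activation. For those larvae, the verdict must come from heat-inactivated vector and sequenced vector–genome junctions.

**Question 2. Does that difficulty affect her experiment?**

It does not, because the cells receiving the vector are mouse fibroblasts. They take up AZT and convert it to the form that stops reverse transcription. The larval secretions belong to a later experiment and have no bearing on this measurement. Carried-over plasmid would be unaffected by AZT, so a large fall indicates that most of the untreated signal was newly made by reverse transcription. She can use the inhibitor control in the ordinary way.

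**Question 3. How should she complete the analysis?**

First, she should confirm that both groups received the same vector dose and that the treated cells stayed healthy. Second, she should check that unexposed cells and no-template reactions are at background. Third, she should divide vector copies by copies of a mouse reference gene in each sample, to correct for DNA input. Fourth, she should average the replicate wells and calculate percentage inhibition as 100 × (1 − treated value ÷ untreated value).

If the large drop remains after normalisation, she can accept it as the standard evidence of transduction. Total vector DNA at two days includes unintegrated forms, so she should passage the cells before estimating stable copy number. Finally, she should confirm that the reporter responds to a known stimulus and proceed with her assay.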